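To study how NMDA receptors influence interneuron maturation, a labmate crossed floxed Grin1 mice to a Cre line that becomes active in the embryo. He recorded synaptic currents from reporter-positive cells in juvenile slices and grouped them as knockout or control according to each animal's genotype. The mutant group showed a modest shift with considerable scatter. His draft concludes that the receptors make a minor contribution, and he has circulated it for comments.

The conclusion depends on the labeled cells having lost their receptors, which the draft has not shown. A large change in half the cells would also produce a modest, scattered shift.

Embryonic onset is no assurance. With Htr3A-Cre, plan on only about 25% of labeled neurogliaform cells lacking synaptic NMDA current and about 50% retaining NMDA/AMPA ratios above 1. Older pups are unlikely to help, as escape is about as common at P16–21 as at P6–11. Yet the same allele is almost fully effective with Nkx2.1-Cre. These proportions are not widely established and the reason for escape is unknown, so he must measure his own cross.

The essential revision is to obtain a ratio for every cell. He should block GABA receptors, record peak AMPA current at −70 mV, then block AMPA receptors and record peak NMDA current at +50 mV using an identical stimulus. The second value divided by the first is the ratio. AP5 should confirm the current in some cells. Absolute NMDA amplitudes belong in the figure too, because enlarged AMPA responses can lower the ratio.

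Next, he should display the full distributions and draw a cutoff at the lower edge of controls matched for age and lineage. Each outcome should be plotted against the ratio, with cells on either side analyzed separately. His recording target becomes the desired number of affected cells divided by their observed fraction.

The escapers are worth keeping. Together with reporter-negative cells of the same type, they reveal what happens to a cell with working receptors in mutant tissue. If both resemble wild type while low-ratio cells differ, a cell-autonomous effect is likely. If they shift too, he should consider a network effect.

Where ratios are unobtainable, he needs a proxy validated in cells with both measurements, and must not test that proxy as an outcome. His original grouping can stand if loss turns out to be uniform.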